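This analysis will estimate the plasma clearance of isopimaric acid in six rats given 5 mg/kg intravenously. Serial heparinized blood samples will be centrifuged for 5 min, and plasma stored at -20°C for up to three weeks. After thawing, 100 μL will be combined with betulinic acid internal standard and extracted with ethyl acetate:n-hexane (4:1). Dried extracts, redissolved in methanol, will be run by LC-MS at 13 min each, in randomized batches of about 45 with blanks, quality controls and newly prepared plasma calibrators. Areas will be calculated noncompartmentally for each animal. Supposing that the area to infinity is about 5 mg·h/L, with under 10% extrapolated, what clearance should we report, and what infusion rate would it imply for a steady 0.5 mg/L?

Clearance is dose divided by plasma area, so the question is whether anything between the vein and the detector changes that area. The intravenous dose enters the circulation directly. On centrifugation, any drug in blood cells is discarded, but this does not bias plasma clearance, which is defined against plasma concentration. Albumin-bound drug stays in the sample and should be largely released by the solvent.

Storage is the step that fresh calibrators cannot mirror. Parent drug could oxidise or adsorb to the tube, and a 20% loss would inflate clearance by 25%. However, isopimaric acid lacks the conjugated diene that makes abietic acid prone to oxidation, has no ester to hydrolyse, and is kept in solution by plasma proteins. A loss that large in three weeks at -20°C is unlikely, and quality controls frozen alongside the samples would reveal it.

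Conversely, an acyl glucuronide could revert to parent during storage or thawing, raising the area without affecting spiked controls. A 10% error would require, for example, conjugate exposure equal to half that of the parent, with a fifth of it hydrolysing. The carboxyl group sits on a crowded quaternary carbon, which should slow hydrolysis considerably, and intact conjugate will mostly remain in the aqueous layer. This contribution is probably small.

Finally, some drug will be left behind during extraction and redissolution, and plasma components may suppress ionisation. The calibrators undergo the same steps in the same matrix, so these proportional losses cancel, while the internal standard corrects for volume differences. The extrapolated tail is too small to shift the result much.

The clearance to report is therefore 5 mg/kg divided by 5 mg·h/L, or about 1.0 L/h/kg (17 mL/min/kg), summarised from the six individual values. Assuming linear kinetics, a steady total plasma concentration of 0.5 mg/L requires about 0.5 mg/kg/h, approached after four to five half-lives.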